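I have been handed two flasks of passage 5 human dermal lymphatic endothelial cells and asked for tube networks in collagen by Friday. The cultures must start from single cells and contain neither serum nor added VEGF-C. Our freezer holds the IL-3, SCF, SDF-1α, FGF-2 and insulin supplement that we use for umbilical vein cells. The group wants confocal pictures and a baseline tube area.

My first instinct is to borrow our vein cell medium unchanged, but lymphatic cells would give me mostly cords, with few lumens, that seem to come apart instead of maturing. Excess contractility and regression signaling are suspected, though unproven. What matters most is having four drugs that oppose regression in the very first feed.

On Monday I will prepare Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. To that I will add 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to block p38, and 10 µM tubacin to block HDAC6. I need no VEGF-C or phorbol ester.

I will suspend the cells at 2 million/mL in 2.5 mg/mL collagen I, allow 30 minutes for polymerization, and feed immediately. Some gels will get factors alone. Filming from seeding will tell me whether tubes never formed or formed and collapsed.

On Wednesday, at 48 hours, I will replace the medium, keeping every factor and drug. Any regression stimulus goes in then. My positive control will be 24 hours of 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin, which overwhelms the four drugs. To protect tubes from that mixture, I would swap tubacin for 10 µM TCS HDAC6 20b and add 25 µM SB415286. If another stimulus seems inert, I should withdraw the drugs at 48 hours and compare gels with and without it.

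On Thursday, at 72 hours, I will fix and stain for CD31. I expect vacuoles, opening lumens and branching over that last day. I will verify lumens in confocal cross-sections and measure tube area at positions chosen beforehand.

The recipe rests largely on one laboratory's images, so I cannot promise an effect size, stability past Thursday, or success with other cell sources. Before dropping any drug, I will omit each singly.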